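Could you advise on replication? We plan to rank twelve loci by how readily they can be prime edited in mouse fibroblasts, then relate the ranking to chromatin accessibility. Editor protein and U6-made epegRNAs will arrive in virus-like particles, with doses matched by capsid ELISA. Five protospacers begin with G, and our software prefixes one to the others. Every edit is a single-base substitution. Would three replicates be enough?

Unequal particle yields would be most people's first worry, but your ELISA matching covers that.

I'm more interested in a production rule that alters only some of the things being compared. If the alteration impairs performance, and a short exposure leaves no chance to catch up, it gets recorded as a property of the samples. Replication just measures that bias more precisely.

Seven of your guides will have 21-nucleotide spacers with an extra G, which probably makes an already limiting guide load less well. Those loci could slide down the ranking, and you might credit chromatin for it. The evidence covers only a few targets, but with particle delivery the loss can be three- to fivefold. It varies with sequence, so you can't apply a correction afterwards.

Make all twelve spacers 20 nucleotides long. Leave the five that start with G alone. For the rest, turn off the prefix and build both the native 20-mer and one with G substituted at position one, since neither always wins. Check that the vector contributes no further G. Three replicates are then a reasonable start, run as dose series so that you can choose spacers and rank loci below saturation.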